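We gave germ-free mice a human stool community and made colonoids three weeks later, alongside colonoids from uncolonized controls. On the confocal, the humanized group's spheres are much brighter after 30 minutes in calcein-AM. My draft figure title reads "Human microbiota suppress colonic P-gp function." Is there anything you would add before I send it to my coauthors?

Change the title to say that calcein fluorescence increased, and state that this cannot separate hydrolysis from efflux. Microbiota can raise both P-gp and the carboxylesterases that make calcein glow, so pumping might actually have increased. Apical-in spheres also retain what they export.

The esterase explanation remains unproven, so test hydrolysis in your own lysates. Then plate each mouse's cells on permeable inserts, confirm polarity and a sealed barrier, and measure digoxin permeability in each direction. Digoxin requires no cleavage. Let the tariquidar-sensitive part of the secretory-to-absorptive ratio decide your title.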